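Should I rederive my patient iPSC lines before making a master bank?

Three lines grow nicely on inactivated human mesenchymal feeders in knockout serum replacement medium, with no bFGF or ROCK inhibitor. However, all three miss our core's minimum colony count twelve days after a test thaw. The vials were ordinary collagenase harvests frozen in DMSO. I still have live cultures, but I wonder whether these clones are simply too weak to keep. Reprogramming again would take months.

Post-thaw counts reflect how many potential colony founders you froze as well as their survival. A well contains far more cells than clumps, which may explain why, in your culture system, Accutase single cells tend to outyield collagenase pieces. Evidence is limited, so test this before rederiving. Freeze matched wells both ways and thaw in triplicate onto the same feeders, omitting bFGF because it impairs recovery there. Divide mean day-12 undifferentiated, alkaline phosphatase-positive colonies by the fraction of a harvested well seeded. Keep lines that then pass with normal markers and karyotype.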